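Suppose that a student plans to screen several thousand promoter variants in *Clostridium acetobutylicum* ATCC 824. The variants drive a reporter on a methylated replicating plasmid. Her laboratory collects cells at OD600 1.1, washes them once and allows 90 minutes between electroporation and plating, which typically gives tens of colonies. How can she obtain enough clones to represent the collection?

Repeating so inefficient a procedure would leave most variants unsampled. She should harvest at OD600 0.2–0.25, wash twice in ice-cold anaerobic sucrose-phosphate buffer, add DMSO to 10% (w/v) and allow at least four hours of recovery. All four belong together, as none has been shown to account for the gain alone. With a single methylated replicating plasmid, yield rises roughly 3,000-fold, although results vary among laboratories and the gain is not established for libraries. She should therefore compare both procedures on her own DNA, confirm a clear win with a second batch, and size the screen from those counts.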